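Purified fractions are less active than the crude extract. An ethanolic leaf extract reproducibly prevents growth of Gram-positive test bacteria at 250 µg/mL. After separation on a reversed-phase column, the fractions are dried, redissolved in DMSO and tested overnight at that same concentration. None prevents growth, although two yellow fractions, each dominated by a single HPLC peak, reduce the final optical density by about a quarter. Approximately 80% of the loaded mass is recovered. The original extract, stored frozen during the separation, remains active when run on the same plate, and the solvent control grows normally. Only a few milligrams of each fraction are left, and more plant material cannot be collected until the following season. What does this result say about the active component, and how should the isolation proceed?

One concentration says little yet. The activity may need components that are now separated. Alternatively, it stayed on the column or was lost during drying, which 80% recovery doesn't exclude. Or the yellow fractions are now too concentrated: they could be flavonols, some of which inhibit Staphylococcus aureus at lower doses yet allow growth at higher ones. This varies between labs and may not apply to your bacteria, so check by testing both twofold from 500 to about 8 µg/mL against cell-free blanks.

On the same plate, recombine small aliquots of all fractions in their original proportions and test beside the crude and crude put through the same solvents and drying, from 500 µg/mL downwards. Using 50 µL wells takes only about 50 µg per series.

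If a yellow fraction inhibits at any dose, repeat it and identify its peak. Otherwise, if the mixture works, omit one fraction at a time, then checkerboard the essential ones. If treated crude fails, dry cooler, in darkness and without acid. If only the mixture fails, strip the column with isopropanol and test the wash, then try liquid partitioning or Sephadex LH-20 on a little crude. Keep the rest frozen meanwhile.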